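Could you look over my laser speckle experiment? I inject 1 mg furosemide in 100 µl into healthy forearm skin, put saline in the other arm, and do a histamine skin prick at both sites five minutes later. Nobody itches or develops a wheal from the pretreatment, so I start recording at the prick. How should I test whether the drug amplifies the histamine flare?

Most people would simply compare the arms, but yours may already differ before the prick. Without itch or wheal, laser Doppler can show around 3 cm² of flare from 100 µl saline, and your dose can add 3–4 cm². Not every lab finds the same, so check with your speckle camera.

Start recording before injection, and add drug and saline sites that never receive histamine. For each person, subtract the gap between those sites from the gap between challenged sites at the same delay. Similar gaps do not demonstrate amplification, and overlapping flares make the subtraction approximate.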